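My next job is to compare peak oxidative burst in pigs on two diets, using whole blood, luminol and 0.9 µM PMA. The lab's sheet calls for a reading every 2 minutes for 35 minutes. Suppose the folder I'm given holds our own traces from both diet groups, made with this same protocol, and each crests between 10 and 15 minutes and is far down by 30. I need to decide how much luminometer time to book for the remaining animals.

These traces arise as PMA stimulates the blood's phagocytes to make oxidants, which cause luminol to emit light. The signal builds, reaches a maximum and fades. My highest reading represents that maximum only if I am still recording when it comes.

That goes wrong when a short run is borrowed for blood that responds more slowly. Horse whole blood at this PMA dose peaks at around 50–60 minutes, whether because of the species or the assay conditions. A 35-minute run there would end on the rise and understate the response.

Do I have that problem? The folder shows that I don't. The curves are our own, from pigs, under the protocol I'll be using, and they rise and fall within the run in both diet groups. Having both groups matters, since a diet that delayed the response could otherwise seem to weaken it. Another hour would only add readings after the peak I need.

I'll book the usual 35 minutes per batch, include the buffer controls, and compare the diets on their peak readings.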